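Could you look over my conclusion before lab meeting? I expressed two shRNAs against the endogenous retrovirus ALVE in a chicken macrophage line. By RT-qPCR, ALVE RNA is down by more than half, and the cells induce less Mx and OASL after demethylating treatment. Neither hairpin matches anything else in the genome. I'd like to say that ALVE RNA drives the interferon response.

First find out whether ALVE fell alone. Retroviral RNA can stimulate interferon and NF-κB, which can activate other retroviral promoters, so your knockdown might quiet families that no sequence search would flag. That feedback is unproven, so check your own cells.

Assay about five other expressed families, including distant ones, with primers that cannot amplify ALVE. Compare each hairpin with the non-targeting control, with and without treatment. If others drop, credit reduced expression of several families after targeting ALVE. Call a family spared only when its confidence interval excludes a meaningful decrease.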